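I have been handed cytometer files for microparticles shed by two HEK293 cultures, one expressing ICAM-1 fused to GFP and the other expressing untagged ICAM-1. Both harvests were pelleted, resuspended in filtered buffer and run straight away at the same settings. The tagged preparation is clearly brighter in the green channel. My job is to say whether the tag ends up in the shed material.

I should set the green gate on the untagged preparation and report the shift as usual. Microparticle fluorescence can mislead when it comes from an antibody, which may stick to particles lacking its target more than an isotype does. That would call for testing the same antibody on particles from antigen-negative cells. These samples, however, went into the cytometer without any antibody, so such sticking cannot contribute. The untagged harvest already accounts for autofluorescence. I will report that GFP is detected in the shed material.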